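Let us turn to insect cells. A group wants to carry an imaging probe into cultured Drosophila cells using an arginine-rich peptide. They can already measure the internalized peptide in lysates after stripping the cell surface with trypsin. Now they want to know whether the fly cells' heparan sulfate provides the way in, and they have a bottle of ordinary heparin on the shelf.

Most people would add one dose and look for a drop, but this assumes that heparin-bound peptide cannot enter. Long chains facing excess peptide can build large complexes and increase uptake severalfold, apparently through endocytosis. Yet a low dose can also suppress uptake, and laboratories differ, so you have to titrate.

Convert heparin to micromolar by dividing µg/mL by kDa, and call the peptide-to-chain ratio R. Estimate the sites per chain, n, by dividing the magnitude of the chain's charge, about 55 for 12 kDa, by the peptide's. Then choose doses running from R well above n down to n/3 and below, where competition should take over.

Suppose you see a hump. Ask whether light scattering shows particles in the unfiltered mixture, whether a 20-sugar fragment loses the effect, and whether heparin inhibits at 4 °C relative to equally cold controls. Three yeses support aggregate endocytosis, and heparinases can address the original question.

The evidence here is narrow and comes from work at 37 °C. Fly cells grow cooler, so establish the curve at their own culture temperature.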